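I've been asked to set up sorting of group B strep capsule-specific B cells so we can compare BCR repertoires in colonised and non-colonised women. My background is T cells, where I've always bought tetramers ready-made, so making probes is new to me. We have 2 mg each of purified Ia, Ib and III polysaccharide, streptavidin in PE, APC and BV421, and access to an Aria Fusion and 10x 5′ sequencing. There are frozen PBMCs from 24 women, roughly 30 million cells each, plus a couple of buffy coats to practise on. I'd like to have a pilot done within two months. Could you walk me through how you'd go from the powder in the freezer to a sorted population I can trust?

I'd lightly biotinylate each polysaccharide and give each serotype its own pair of your three colours, buying a fourth for a decoy. Allow three weeks for probes, three for buffy coats and two for the pilot.

1. Start with 0.5 mg per serotype. Use CDAP activation and an amine-PEG-biotin, aiming for roughly one biotin per 20 to 50 repeat units, ideally with help from a conjugation chemist. Avoid acid and heavy oxidation, which damage the sialic acid that the epitopes depend on.
2. Dialyse thoroughly, measure recovery and biotin content, and confirm by ELISA that serotype-specific antibodies still bind.
3. Make each colour separately, trying several ratios around four polysaccharide chains per streptavidin. Unlike MHC monomers, these chains carry multiple biotins and can crosslink, so spin out aggregates. Quench with free biotin before pooling, and load the decoy with biotin alone.
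4. Test on beads coated with matched and mismatched antibodies, then titrate on buffy coat cells from about 0.03 to 3 µg/mL. Tenfold to hundredfold excesses of unlabelled matching polysaccharide should block staining, while another serotype shouldn't.
5. Enrich B cells by negative selection and pre-block with 10 µg/mL unlabelled anti-Siglec-9, trying 15 to 20 minutes on ice without washing. The capsules' sialic acid appears to bind Siglec receptors on some B cells, which then pass dump, decoy and two-colour gates. The benefit may vary, so stain buffy coat cells with and without the block. Cells binding several serotypes should decline while single-serotype cells persist.
6. Add decoy for ten minutes, then probes for 30 minutes on ice. Gate live, single, CD19-positive, dump-negative, decoy-negative cells positive for exactly one serotype's two colours. Keep triple positives separate, as some may be truly cross-reactive. Record CD27 and IgD, and keep IgM memory cells.
7. Expect tens to a few hundred cells per woman. Hashtag and pool donors, mixing both groups in each run, and add separately tagged bulk B cells as carrier and baseline repertoire.
8. Express 10 to 20 pilot antibodies and test them against all three capsules. This is your real proof, though it may run past two months.

Pooling sorted serotypes for 10x loses their identity, so use barcoded streptavidins if you need that. If yields are below about 50 cells per woman, index sorting into plates wastes fewer. Screen plasma first if you have it, so you can pilot on a strong responder.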